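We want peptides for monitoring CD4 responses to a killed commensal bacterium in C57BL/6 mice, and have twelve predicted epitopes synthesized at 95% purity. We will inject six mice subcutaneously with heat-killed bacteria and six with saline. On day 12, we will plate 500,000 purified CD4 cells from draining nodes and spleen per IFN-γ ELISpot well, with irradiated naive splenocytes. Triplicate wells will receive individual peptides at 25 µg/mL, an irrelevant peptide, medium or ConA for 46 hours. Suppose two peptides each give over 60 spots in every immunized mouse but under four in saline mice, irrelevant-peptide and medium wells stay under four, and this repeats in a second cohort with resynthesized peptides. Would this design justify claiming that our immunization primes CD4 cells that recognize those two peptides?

More than 60 spots against fewer than four, in every immunized mouse, is well beyond counting noise, so what matters is whether anything besides peptide recognition could produce the difference. Killed bacteria are strongly inflammatory and might leave cells releasing IFN-γ without further stimulation. Those cells would also make spots in medium and with the irrelevant peptide, and both stay quiet.

Could the peptide preparations stimulate cells on their own? At 25 µg/mL, residual trifluoroacetate, solvent or endotoxin deserves a thought, but the same preparations do nothing to cells from saline mice. That comparison also argues against priming in the well, for which 46 hours is very short anyway. A 5% impurity is a more specific concern, because T cells can respond to traces of a contaminating sequence. However, a stray contaminant is unlikely to follow the same two peptides through a fresh synthesis and reproduce the result in new animals.

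The responding cells are also reasonably well identified. Irradiated splenocytes can still release some cytokine, but yours come from naive mice and are common to all the wells. What differs is the purified CD4 population. A few CD8 cells may survive purification, yet they would need to contain a remarkably high frequency of responders to explain these counts, and killed bacteria generally favor presentation on class II molecules.

Your peptide concentration is generous, so the result does not establish high avidity. Nor does it prove that these exact sequences were the ones presented in the mouse, since a related bacterial sequence could prime cross-reactive cells. With a commensal, some responders might also have met antigen before, although the saline mice show no detectable IFN-γ response from any such exposure. Your claim needs only that immunization generates a measurable CD4 response that these peptides recall.

With those results, I would be confident in saying that your immunization primes CD4 cells that recognize the two peptides. Run the experiment as designed.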